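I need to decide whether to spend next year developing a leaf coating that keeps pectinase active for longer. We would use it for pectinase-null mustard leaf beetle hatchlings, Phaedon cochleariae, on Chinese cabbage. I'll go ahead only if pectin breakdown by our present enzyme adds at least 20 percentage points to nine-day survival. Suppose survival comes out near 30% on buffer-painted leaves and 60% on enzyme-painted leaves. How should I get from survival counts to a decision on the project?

In these larvae, the survival gained from fed pectinase includes a benefit that needs no enzyme activity. Boiled pectinase and bovine serum albumin (BSA) each give a partial rescue. Your supposed 30 points would therefore overstate the contribution your coating is meant to protect. If inactive protein landed midway, at 45%, catalysis would account for only 15 points and miss your threshold.

Base the decision on four groups run together: buffer, active pectinase, boiled pectinase with its inactivity confirmed, and BSA. Match the protein masses and use one wetting agent throughout. Active minus boiled estimates the catalytic gain, while BSA minus buffer estimates the general protein gain.

Beforehand, try buffer against BSA at your enzyme dose in several cages, recording survival and leaf eaten per live larva. Use that survival to plan numbers, or assume the midpoint and try values on both sides if a pilot is impossible. Detecting 15 points takes roughly four times as many larvae as detecting 30, and separating a result from a nearby threshold takes more still.

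Commit to the coating if active enzyme convincingly beats boiled enzyme by your 20 points.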